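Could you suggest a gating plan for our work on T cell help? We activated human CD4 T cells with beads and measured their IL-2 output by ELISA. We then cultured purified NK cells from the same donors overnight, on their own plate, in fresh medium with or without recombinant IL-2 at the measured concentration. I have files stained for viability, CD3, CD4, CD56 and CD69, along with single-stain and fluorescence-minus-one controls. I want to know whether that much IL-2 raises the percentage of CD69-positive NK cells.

Most people would start with live CD3−CD56+ singlets, and that is the right choice here.

That gate becomes unreliable when NK cells share a well with activated T cells. They can then acquire CD3 through contact and stain dimly for CD4, and they need a tracking dye applied before mixing to identify them. Your NK cells sat on their own plate with recombinant cytokine. The T cell cultures only told you what concentration to use, so you can analyse the files you have.

1. Calculate compensation from the single stains, and plot events against time to remove any stretches of unstable flow.
2. Draw a lymphocyte gate on forward and side scatter. Make it generous enough to include cells that enlarged in IL-2.
3. Select singlets on forward scatter area against height, and remove dead cells, which bind antibodies nonspecifically.
4. Select CD3-negative, CD56-positive events, including both CD56-bright and CD56-dim cells. Treat any small, distinct CD3-bright population as T cells left over from purification. You can also exclude CD4-positive events as usual.
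5. Place the CD69 boundary using its fluorescence-minus-one control, and apply the same boundary to treated and untreated wells from that donor.
6. Record the NK event count, viability and percentage positive for CD69 in each well. Check that poor survival without IL-2 has not left too few cells for a dependable baseline.
7. Average the replicate wells, then subtract the untreated percentage from the treated percentage within each donor. Report these paired differences with their mean and confidence interval, using donors as the independent units.

A consistent increase would show that this concentration of IL-2 is enough to raise CD69 in your purified NK cultures. It would not establish that IL-2 accounts for all the help that T cells can provide.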